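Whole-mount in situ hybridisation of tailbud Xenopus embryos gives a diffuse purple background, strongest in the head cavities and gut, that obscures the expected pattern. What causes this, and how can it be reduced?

The likeliest cause is probe and antibody trapped in cavities, compounded by overdevelopment. In order, I would try these:

1. Puncture the head cavities and gut with a fine needle before hybridisation. Use preabsorbed anti-DIG at 1:3000 to 1:5000, then wash five times for an hour in MABT, plus overnight.
2. Reduce the probe to 0.2 to 0.5 µg/ml, hybridise at 60 to 65°C, and include RNase treatment and hot 0.2× SSC washes.
3. Add 2 mM levamisole against endogenous phosphatase, and develop in fresh BM Purple at 4°C, stopping before background rises.

Run sense and no-probe controls alongside. Colour in the sense control alone implicates probe, while colour in both implicates antibody or endogenous enzyme, which omitting antibody distinguishes. Existing embryos may improve with methanol washes, or reveal their pattern when bisected.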